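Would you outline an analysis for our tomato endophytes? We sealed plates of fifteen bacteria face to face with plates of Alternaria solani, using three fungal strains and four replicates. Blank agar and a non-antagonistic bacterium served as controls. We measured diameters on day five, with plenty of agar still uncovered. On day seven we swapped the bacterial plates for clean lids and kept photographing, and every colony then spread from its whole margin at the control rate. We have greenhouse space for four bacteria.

You can rank these on ordinary growth inhibition. That ranking falls short when some colonies may be dead and others only held back, because their sizes can be identical. In that case you would move mycelium to fresh agar and score its recovery as well. Your colonies, however, all resumed normal growth once the bacteria were taken away. They were alive and the effect was reversible, so there is no hidden killing for the ranking to miss.

1. Check the day-five records for contamination, broken seals and measuring errors. Exclude plates only for a documented fault.

2. For each fungal strain, average the diameters of the colonies that faced blank agar, and call this C.

3. For each remaining plate, take its diameter as T and calculate inhibition as 100 × (C − T)/C, using the C for that strain.

4. Report the mean and standard deviation of the four replicates, and look at the photographs wherever they disagree.

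5. Use the non-antagonistic bacterium as your baseline. Simply sharing a sealed space with a growing culture can slow a fungus, so credit a candidate only when it clearly does more than that.

6. Make a table with one row per bacterium and one column per strain. Rank on inhibition across the strains, preferring consistent performers to those that affect only one. Treat gaps smaller than the replicate scatter as ties.

7. Identify the leading bacteria and check that they are safe for plants and people. Advance the best four that pass.

In your report, describe the effect as reversible inhibition under these conditions. The greenhouse will show whether it translates into less disease, ideally against a natural, mixed population of the fungus. Keep stocks of the other bacteria, since plates cannot reveal an endophyte that works by stimulating the tomato's own defenses.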